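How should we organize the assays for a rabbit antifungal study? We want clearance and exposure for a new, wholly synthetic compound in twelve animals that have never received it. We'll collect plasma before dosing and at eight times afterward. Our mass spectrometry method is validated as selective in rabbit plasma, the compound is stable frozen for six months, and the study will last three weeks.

Decay in storage needn't trouble you, as three weeks is well inside your stability period.

Saving predose tubes until the end can be costly when subjects may already carry the thing measured. Serum galactomannan is like that: some uninfected rabbits are persistently high, so their baselines must be read while replacement is possible.

That trap requires a signal that can exist before the experiment supplies it. Your rabbits have had no source of this synthetic compound, and your method distinguishes it from their own plasma constituents. An early run would give you no reason to replace anyone.

Allocate and dose normally, freeze all the plasma, and assay it at the end. Keep each rabbit's series in one run, with the usual calibrators and quality controls.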